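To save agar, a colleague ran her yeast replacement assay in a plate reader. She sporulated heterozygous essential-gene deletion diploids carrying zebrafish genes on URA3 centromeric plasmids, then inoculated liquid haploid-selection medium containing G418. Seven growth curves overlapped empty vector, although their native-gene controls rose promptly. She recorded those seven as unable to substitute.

Each curve sums rescued cells and background growth, which can conceal slow rescue. On agar, this selection can overlook roughly a third of working genes, and prompt controls demonstrate only strong rescue. She should dissect all seven with both controls on nonselective medium, wait a week, and collect about fifteen plasmid-bearing wild-type spores apiece. Recurring small or third survivors establish rescue if they are G418-resistant, grow without uracil, and fail on 5-FOA. Evidence is limited and differs between labs, so she should check her curves against the tetrads.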